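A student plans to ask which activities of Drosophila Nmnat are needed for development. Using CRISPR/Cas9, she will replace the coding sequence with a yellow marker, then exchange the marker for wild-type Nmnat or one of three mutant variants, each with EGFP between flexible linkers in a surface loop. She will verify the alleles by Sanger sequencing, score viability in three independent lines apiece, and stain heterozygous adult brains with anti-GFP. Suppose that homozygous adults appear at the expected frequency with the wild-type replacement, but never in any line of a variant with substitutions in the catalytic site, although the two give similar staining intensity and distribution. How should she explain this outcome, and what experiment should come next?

She should conclude that an intact Nmnat catalytic site is required for development to adulthood, most likely because the fly needs the enzyme to make NAD+. The next experiment is to test whether restoring that activity with another enzyme rescues the mutant.

Inserting EGFP within a protein could disrupt its folding or function, but the wild-type replacement carries the same tag and linkers at the same position and yields homozygous adults at the expected frequency. The tag and replacement procedure are therefore compatible with development, and the catalytic substitutions are what distinguish the lethal allele. Failure in all three independent lines makes an incidental mutation arising during exchange very unlikely. Similar anti-GFP staining shows that the variant accumulates and is distributed normally, at least in adult brains, arguing against simple loss or mislocalisation of the protein. Heterozygotes survive because their other allele supplies active enzyme.

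This explanation also makes biochemical sense. Nmnat performs the adenylyl transfer step in NAD+ synthesis, and flies have only one Nmnat gene. Maternally supplied product may carry homozygotes through early development, but it will be diluted and degraded as they grow. Any chaperone-like activity that the variant retains is insufficient for survival, although this result does not say whether that activity is also needed.

For the rescue, she should ubiquitously express a distantly related enzyme that performs the same step, such as bacterial NadD, in the homozygous mutant background. She should count homozygous adults against balancer-carrying siblings, with a wild-type fly Nmnat transgene as the positive control and an inactive version of the foreign enzyme as the negative control. Assaying purified wild-type and variant Nmnat alongside would establish how much catalysis the substitutions remove. Rescue by the active foreign enzyme, but not its inactive version, would tie the lethality directly to lost NAD+ synthesis.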